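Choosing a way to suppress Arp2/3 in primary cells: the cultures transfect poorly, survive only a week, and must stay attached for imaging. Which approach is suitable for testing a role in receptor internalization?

Use CK-666, which needs no transfection, acts within minutes and washes out. Start with 50 and 100 µM for 30 minutes before adding ligand, and keep it present during uptake. Compare with matched DMSO, inactive CK-689 and a washout.

Serum can leave inhibition incomplete, so use 0.1% in all groups if the cells stay attached. Before trusting a negative result, try four hours and check that ARPC2 staining at uptake sites falls.

Plate on coated glass and let the cells spread first, since lamellipodia will retract. Normalize internalized receptor to starting surface levels, and sample at about 2, 5 and 15 minutes so that recycling doesn't obscure the result.

CK-869 at around 25 to 50 µM offers a second inhibitor, although it can also affect microtubules. For genetic confirmation, try lentiviral shRNA against ARPC2 on the day of plating. Depletion takes four to five days, so it only just fits your week and needs checking by blot or staining.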